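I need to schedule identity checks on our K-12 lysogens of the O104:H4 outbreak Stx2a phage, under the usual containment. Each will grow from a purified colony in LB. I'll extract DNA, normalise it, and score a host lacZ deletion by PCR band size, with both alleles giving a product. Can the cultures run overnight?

Mixed stocks would be the standard worry, but purified colonies deal with that. I would be sampling late from cells able to lyse themselves, which makes the amount remaining a poor guide to the amount grown. These lysogens can crash in early stationary phase to roughly 10-30% of the parent's final density, probably through induction, and mine may well do so.

That misleads only if I infer something from quantity. My answer is the length of a host PCR product, which neither cell loss nor extra phage DNA changes, and PCR needs very little template. I'll inoculate in the evening, extract in the morning, and run the products beside the usual allele controls.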